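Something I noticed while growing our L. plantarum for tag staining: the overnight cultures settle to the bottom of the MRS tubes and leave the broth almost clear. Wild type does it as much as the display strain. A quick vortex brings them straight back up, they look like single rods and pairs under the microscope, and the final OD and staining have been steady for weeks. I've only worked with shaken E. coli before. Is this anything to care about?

No, that is normal for L. plantarum. It is generally nonmotile and grown without shaking, so the cells sink overnight and leave clear broth above. Your wild type does the same, the sediment disperses into singles and pairs, and the OD and staining are steady, so there is no sign that the display construct is causing clumping.

Carry on growing it as you are, with a few habits that matter more than they do for shaken E. coli:

1. Vortex just before reading the OD, inoculating or taking cells for staining, since settling changes how many you pick up.
2. Dilute overnight cultures about tenfold for OD readings and blank against the same dilution of MRS, because the cultures get dense and the medium is dark. Read promptly after mixing.
3. Resuspend the cells during long staining incubations and again just before they go on the cytometer.

It would only deserve another look if you began seeing flakes that survive vortexing, large clumps under the microscope, or the display strain behaving differently from wild type.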